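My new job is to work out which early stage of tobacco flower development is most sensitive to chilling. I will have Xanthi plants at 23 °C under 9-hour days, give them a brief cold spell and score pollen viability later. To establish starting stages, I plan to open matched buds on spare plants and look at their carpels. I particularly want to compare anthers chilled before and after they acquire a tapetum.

That comparison depends on what is inside the anthers when the cold starts, and open carpels won't tell me. In this regime, Xanthi makes its inner tapetum while the tips are still unfused, so a stage −6 pistil can sit among stage −5 anthers. I could blame injury on a stage before the tapetum when the layer was already present.

I need separate entries for fusion, inner tapetum and outer tapetum. I will fix the matched buds as chilling begins, section them, and define the treatment groups by their anther anatomy.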